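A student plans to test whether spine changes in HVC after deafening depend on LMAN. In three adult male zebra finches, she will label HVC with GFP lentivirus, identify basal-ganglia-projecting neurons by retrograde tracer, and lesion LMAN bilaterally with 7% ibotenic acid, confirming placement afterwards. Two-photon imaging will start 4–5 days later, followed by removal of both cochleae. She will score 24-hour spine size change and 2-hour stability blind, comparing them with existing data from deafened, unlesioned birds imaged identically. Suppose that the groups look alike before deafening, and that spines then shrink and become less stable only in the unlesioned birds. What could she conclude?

The obvious reading is that deafening needs an intact LMAN to shrink and destabilise spines on these HVC neurons.

That reading could fail if the lesion itself provoked changes in HVC that hid the response, for example by leaving spines already shrunken or by making them unusually stable. However, the groups look alike before deafening, when the lesion is already several days old. A masking effect would have to be absent at baseline, emerge just after cochlear removal, and offset both size and stability changes. LMAN also lies well away from HVC and does not project to it directly, which makes local injury or loss of direct input an unlikely explanation. Identical imaging and blind scoring support the comparison with the earlier birds.

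With lesion placement confirmed and the difference consistent across her three birds, the obvious reading holds. She can conclude that deafening-induced spine shrinkage and destabilisation in basal-ganglia-projecting HVC neurons depend on LMAN over the period imaged, presumably through an indirect pathway.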